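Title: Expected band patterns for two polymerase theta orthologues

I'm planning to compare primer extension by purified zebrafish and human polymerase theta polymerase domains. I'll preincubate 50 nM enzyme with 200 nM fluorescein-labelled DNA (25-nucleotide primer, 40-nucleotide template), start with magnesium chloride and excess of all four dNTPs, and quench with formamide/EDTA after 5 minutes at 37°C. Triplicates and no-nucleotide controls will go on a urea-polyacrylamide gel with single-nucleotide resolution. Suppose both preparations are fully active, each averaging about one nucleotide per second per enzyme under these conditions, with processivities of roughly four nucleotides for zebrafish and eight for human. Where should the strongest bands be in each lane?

Processivities of four and eight nucleotides might suggest bands near 29 and 33 nucleotides, but that requires each primer to meet an enzyme only once. There is no trap here, so enzymes that dissociate can rebind and continue extension.

The deciding comparison is between synthetic capacity and available template. Each primer can accept 15 templated nucleotides, so 200 nM DNA requires 3 μM incorporation. At one nucleotide per second, 50 nM enzyme could incorporate 15 μM in 300 seconds, five times that amount. The template would therefore be largely used up in roughly a minute. Finishing a primer takes about four binding events for zebrafish and two for human, but the stated average rate already includes that cycling.

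Finished duplexes could compete for enzyme and slow the last stages. However, throughput would have to fall about fivefold over the whole incubation to leave much unfinished material, and this competition only becomes strong once most primers are complete.

The strongest band should be at full length, about 40 nucleotides, for both orthologues, possibly accompanied by a 41-nucleotide band from untemplated addition. Little primer or intermediate should remain, while the no-nucleotide controls should stay at 25. The lanes will look much alike and conceal the processivity difference. To reveal it, add excess unlabelled DNA as a trap with the magnesium and dNTPs, checking that the trap prevents extension when added beforehand. Most primer will then remain unextended, with product ladders averaging roughly 29 nucleotides for zebrafish and 33 for human.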